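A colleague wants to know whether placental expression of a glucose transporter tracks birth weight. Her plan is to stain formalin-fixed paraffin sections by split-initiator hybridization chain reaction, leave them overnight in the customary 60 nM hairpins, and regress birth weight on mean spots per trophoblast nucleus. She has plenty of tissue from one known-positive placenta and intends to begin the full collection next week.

I'd hold off on the collection. Those conditions can add nonspecific spots in paraffin tissue, and her regression would treat them as transporter RNA. My first bet for keeping them down is 6 nM of each hairpin, though I'd want to see the real signal survive.

She should amplify consecutive sections of her positive placenta overnight at 6 and 60 nM, pair each with a probe-free section, and quench and photograph them all the same way. If 6 nM keeps the transporter spots and the blanks improve or stay quiet, she should use it throughout.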